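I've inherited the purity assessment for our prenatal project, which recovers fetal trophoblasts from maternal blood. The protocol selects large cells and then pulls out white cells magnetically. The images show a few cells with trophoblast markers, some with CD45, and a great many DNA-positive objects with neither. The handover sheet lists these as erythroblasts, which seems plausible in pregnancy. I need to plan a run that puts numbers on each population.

I shouldn't assume these are whole cells. Bare nuclei can pass size selection, evade depletion and outnumber erythroblasts, and surface antibodies won't label them. I'll add fluorescent concanavalin A for nuclear envelope glycans, setting its cutoff with isolated nuclei and intact cells. Lectin-positive objects negative for trophoblast markers, CD45/CD16, glycophorin A and CD41 will count as bare nuclei, while erythroblasts must show glycophorin A. Support comes from limited tumor cell work, so I'll check for missing cytoplasm in brightfield and measure our own proportions.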